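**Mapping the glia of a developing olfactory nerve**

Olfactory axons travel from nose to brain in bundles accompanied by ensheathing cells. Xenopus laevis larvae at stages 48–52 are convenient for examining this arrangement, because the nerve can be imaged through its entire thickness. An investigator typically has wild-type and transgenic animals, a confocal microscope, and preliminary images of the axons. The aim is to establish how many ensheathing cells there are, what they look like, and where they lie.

Most people reach first for sox10-GFP, since Sox10 marks these glia during development in other vertebrates. In this nerve, however, it labels only a few round, largely superficial cells of unknown identity, and anti-GFP does not uncover a sheath. Number, shape, and position would all be misjudged.

**Stain for vimentin instead.** About three days before fixation, label the axons by nasal electroporation of fluorescent dextran. Fix for one hour, prepare 300 µm horizontal slices, and apply vimentin antibody at 1:250 for two nights at 4°C. Follow with a fluorescent secondary antibody and a nuclear stain. Reslice full-thickness stacks at anterior, middle, and posterior levels to confirm that labeled processes enclose axons, and count nuclei belonging to labeled cells throughout the stack. Expect around 300 fusiform, bipolar cells distributed at all depths.

These remain putative ensheathing cells, because vimentin may also mark fibroblasts, which encase the whole nerve. Exclude the bulb, where radial glia stain. Reports from different laboratories are mixed, so test both markers in your own line and stage.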